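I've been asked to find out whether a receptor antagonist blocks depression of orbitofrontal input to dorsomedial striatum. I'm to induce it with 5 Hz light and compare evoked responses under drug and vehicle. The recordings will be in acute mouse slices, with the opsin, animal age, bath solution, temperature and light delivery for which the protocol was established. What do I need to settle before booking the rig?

The frequency makes me pause. When 5 Hz is delivered to orbitofrontal cortex in an awake mouse, one session leaves striatal responses about where controls sit. Moving slice protocols into animals has mixed results across labs and pathways, so a move like that would need its own pilot against test pulses alone.

But I'm working in slices, under the very conditions the protocol was built for. Nothing is being transferred, and I have no reason to substitute 60 Hz or add an awake pilot.

What I need, then, is ordinary good pharmacology. I'll get a stable baseline, apply antagonist or vehicle, deliver the train as written, and follow the response for the usual period. I'll interleave the conditions and have someone code the solutions. Each recording gets normalized to its own baseline, and the analysis has to allow for slices that come from the same mouse. Vehicle slices, set beside the routine recordings without induction, will let me check the size of the depression in my hands.

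I'll book the rig and keep 5 Hz.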